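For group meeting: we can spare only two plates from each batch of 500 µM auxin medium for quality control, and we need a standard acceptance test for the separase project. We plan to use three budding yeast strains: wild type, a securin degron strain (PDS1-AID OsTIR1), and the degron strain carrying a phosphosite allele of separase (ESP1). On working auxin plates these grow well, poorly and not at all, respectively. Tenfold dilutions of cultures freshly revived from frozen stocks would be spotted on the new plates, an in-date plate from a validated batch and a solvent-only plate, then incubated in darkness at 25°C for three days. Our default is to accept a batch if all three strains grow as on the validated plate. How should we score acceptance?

Let's see whether a bad batch could look like the validated plate. If the auxin were missing or badly degraded, securin would persist, so the degron strain would grow well and the phosphosite strain would come up where it should be blank. That would be hard to miss across tenfold dilutions. If the medium were toxic or missing a nutrient, the sensitive strains might look suitably sick, but the wild type should then fall behind its counterpart on the validated plate.

The blank row deserves a second thought, because a dead culture also gives no growth. But the same dilutions go on the solvent-only plate, which would expose that. And if a strain had lost OsTIR1 activity or picked up a suppressor, it would grow on the validated plate too, pointing to the culture. Fresh revival limits that risk anyway.

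What else separates the new plates from the reference? The reference is older, so it could have faded, but it is in date, and we know the pattern it must show, so we wouldn't mistake two failed plates for a match. Temperature matters because yeast lacking securin get sicker when warm, but everything sits together at 25°C, and darkness protects the auxin throughout.

Could a somewhat weak batch slip through? It could, since 500 µM may be more than enough for depletion, and a dead strain can't report further differences. But we need to know whether the plates produce the separase project's phenotypes, and these are those very phenotypes. A shortfall that leaves both the poor growth and the lethality unchanged doesn't matter for that purpose. Two plates are also a reasonable sample of one mixed batch, since a preparation error should affect the whole pour.

So I'd keep the default. Accept a batch when both new plates match the validated plate across the dilutions, showing good, poor and no growth respectively, with all three strains growing on the solvent-only plate you already include.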